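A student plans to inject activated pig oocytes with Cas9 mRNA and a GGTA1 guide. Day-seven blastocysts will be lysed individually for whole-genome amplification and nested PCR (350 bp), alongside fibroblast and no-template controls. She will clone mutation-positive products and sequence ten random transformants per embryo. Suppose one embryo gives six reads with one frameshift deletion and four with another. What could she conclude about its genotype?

My first instinct is to read six and four as two alleles in equal proportion. But that logic comes from clonal diploid cells, where every cell has the same genotype and finding two alleles completes the inventory. A blastocyst contains dozens of cells, and Cas9 mRNA must be translated before cutting starts, so editing can continue after DNA replication and cleavage. Mosaicism is therefore a likely outcome.

Could ten clones miss a wild-type allele? Even with unbiased amplification, I calculate that one making up a tenth of the copies is missed about 35% of the time, and one making up a quarter about 6% of the time. Those are realistic mosaic fractions. Whole-genome amplification and nested PCR can skew them further, and deletions removing a primer site would be invisible. Her controls would reveal neither problem in this embryo.

I also cannot assume two homologues per cell. These embryos are parthenotes and may be haploid or mixed in ploidy unless second polar body extrusion was blocked. The two deletions could therefore belong to separate cell lineages.

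I would conclude that the embryo carries at least two frameshift GGTA1 alleles and is probably mostly edited, with no wild type detected among ten clones. It could be a uniform biallelic knockout, but these reads cannot distinguish that from a mosaic retaining functional copies. Deep amplicon sequencing, ideally directly from lysate, would test for minor alleles, while alpha-Gal staining with IB4 lectin before lysis in further embryos would reveal cells still expressing the antigen.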